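A score fed by an incidental trait can separate groups that differ only in that trait. Dopamine transporter scans, for example, are resized to a template and scored from a fixed number of bright voxels. Small heads end up with oversized striata, so only the brightest core is sampled and binding reads high.

Likewise, an ion-conductance microscope measures height with a pipette that hovers closer to strongly charged surfaces. These look too low, so weakly charged layers on them seem too thick. Repetition cures neither error.

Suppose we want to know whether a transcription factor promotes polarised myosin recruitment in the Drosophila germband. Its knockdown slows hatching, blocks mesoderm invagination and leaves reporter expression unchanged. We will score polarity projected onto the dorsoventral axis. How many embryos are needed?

These groups differ in deformation, which can enter the score as head size and charge do. Controls may read higher, and more embryos would only strengthen a false case for the factor.

The invaginating mesoderm can turn myosin-rich junctions dorsoventrally, raising projected polarity without recruitment. Findings vary between labs, so check orientations in a pilot. Fit each cell's junction intensities against angle θ as m + a·cos2θ + b·sin2θ, and calculate the amplitude A = √(a² + b²) before averaging. Analyse alignment separately, and choose the sample size from the between-embryo spread of A and its rate of change.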